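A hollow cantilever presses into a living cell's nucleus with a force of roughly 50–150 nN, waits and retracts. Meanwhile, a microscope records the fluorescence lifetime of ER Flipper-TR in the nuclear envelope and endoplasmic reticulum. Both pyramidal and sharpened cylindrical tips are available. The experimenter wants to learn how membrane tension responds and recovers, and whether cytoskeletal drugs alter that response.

Lifetime increases with tension, so consider three readings from one region: τ₀ before contact, τ₁ at the end of the hold and τ₂ just after retraction. Then τ₂ − τ₀ = (τ₁ − τ₀) + (τ₂ − τ₁), which separates loading from withdrawal.

If retraction only removed load, the second term would be zero or negative, however slow the recovery. With pyramids it tends to be positive in both envelope and ER. Drift and continuing creep could contribute, so measure them in untouched cells and cells held for the same total time. Any excess points to renewed stress on withdrawal, although a lipid-packing dye cannot prove this.

Studying recovery therefore requires a tip without that positive term, which means choosing the sharpened cylinder. It also focuses the load at the contact site, probably by displacing less volume, and can expose actin-drug effects that pyramids leave undetected.

Calculate both terms per cell and region, with hold time and retraction speed unchanged. Check their signs in a pilot, since support is limited and may not extend to shallow indentation or every cell type.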